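Macrophages pass cholesterol to serum partly through a transporter called ABCA1. Its share is substantial with human serum, but only about a tenth with mouse serum, possibly because mice have less of its preferred acceptor. Human expectations therefore overstate it severalfold.

Likewise, dissolved polymer makes coated plastic beads clump. Scaling from long chains with a hard-sphere formula predicts that short chains need only slightly more material. They need tens of times more, possibly because they slip into the coating.

Each prediction silently keeps a property of the case it came from.

**Exercise**

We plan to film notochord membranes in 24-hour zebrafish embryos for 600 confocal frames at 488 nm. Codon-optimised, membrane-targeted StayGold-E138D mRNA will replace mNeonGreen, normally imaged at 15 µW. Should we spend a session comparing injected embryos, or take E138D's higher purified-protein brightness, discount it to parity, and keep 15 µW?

**Solution**

The second option exports a number from one kind of sample to another, so it will err toward the original. Purified protein corresponds to the human serum or the hard spheres, and the embryo to the system that behaves differently. Signal in an animal also depends on how much protein folds, matures and persists. The discount is only a guess at that, and here it leaves the film underexposed about twofold. The parallels cannot supply that size, and the reason for the shortfall is unknown.

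Compare embryos. In this preparation E138D gives about half of mNeonGreen's signal, mStayGold merely matches mNeonGreen, and mBaoJin falls below it. Their benefit is photostability.

Co-inject each green mRNA with equally tagged mScarlet3 mRNA, about 40 pg each. Image about 20 embryos per construct, three fields each, at identical settings. Subtract laser-off backgrounds and average green/red within embryos. Divide E138D's mean ratio by mNeonGreen's to obtain B. Below saturation, use 15/B µW, expecting about 30 µW.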